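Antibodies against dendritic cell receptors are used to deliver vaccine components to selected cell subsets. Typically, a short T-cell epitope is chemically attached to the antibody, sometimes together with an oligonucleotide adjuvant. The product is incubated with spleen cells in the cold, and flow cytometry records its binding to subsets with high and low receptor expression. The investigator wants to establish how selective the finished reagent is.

Selectivity is commonly inferred from receptor expression and a bare isotype, but this overlooks binding by the cargo. A minimal epitope can attach a conjugate to receptor-negative cells, even on ice, and phosphorothioate oligonucleotides provide a further route.

Compare cargo-free antibody, conjugate and a similarly loaded isotype on both subsets. Titrate across 0.3–120 nM and select a subsaturating dose. Then, most importantly, compete each component. Preincubate for 15 minutes with unlabelled antibody (100 µg/ml), free unbiotinylated peptide (15 µM) or non-stimulatory phosphorothioate oligonucleotide (5 µM), singly and together. Using medians, the fraction blocked is (unblocked − blocked)/(unblocked − background).

Peptide binding is indicated when free peptide nearly eliminates isotype-peptide staining while only lowering targeted staining. The remedy is a longer peptide or, preferably, a genetic fusion of the whole antigen. Verify complete receptor blockade afterwards, and again if adjuvant is attached. Test uptake and priming in vivo against the loaded isotype, since binding predicts function poorly.

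The peptide effect rests on limited evidence for one epitope in mice, so other epitopes need their own competition test.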